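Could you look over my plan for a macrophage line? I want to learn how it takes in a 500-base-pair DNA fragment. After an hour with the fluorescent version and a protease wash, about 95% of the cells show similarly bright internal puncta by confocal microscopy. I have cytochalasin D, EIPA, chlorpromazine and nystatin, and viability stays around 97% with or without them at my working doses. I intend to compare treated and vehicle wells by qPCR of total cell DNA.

Your bulk comparison suits these cells. Such assays become misleading when only a tiny minority takes up DNA, because a drug that makes a few other cells leaky can admit enough DNA to overwhelm the inhibition. Nearly all your cells already internalize the fragment, so that imbalance is absent.

Leakage adds roughly kd/f to the treated-to-control ratio, where d is the newly leaky fraction, f is the fraction taking up DNA, and k is the relative load of a leaky cell. At equal loads, 2% leakage would add only about 0.02 in your culture. You can proceed without sorting or a special leakage calibration.

1. Seed equal numbers of cells for each drug and its matched vehicle. Include wells without added DNA to reveal contamination, and wells kept on ice to estimate residual surface binding.
2. Pretreat at your working doses, typically for about 30 minutes. Keep the drugs present during the hour with DNA, since some effects reverse after washing.
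3. Chill and wash the cells, keeping your normal check of viability and appearance.
4. Digest with DNase and then proteinase K to remove external material. Wash again and extract the DNA.
5. Quantify the fragment against a genomic reference, using primers with verified efficiencies. Divide each normalized value by its vehicle control.
6. Repeat with independent cultures, and compare the results with fluorescence in parallel wells. Partial inhibition may dim the cells without changing how many score positive.

Read a reproducible decrease as reduced uptake. An unchanged value suggests that the targeted route is not required, provided the drug blocks a known cargo under your conditions. Transferrin is a suitable check for chlorpromazine.

These compounds have overlapping effects, so seek agreement between independent inhibitors before naming the route. Decreases with both EIPA and cytochalasin D, for example, would support macropinocytosis. If chlorpromazine or nystatin gives the decrease, confirm it with a second inhibitor of that pathway.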